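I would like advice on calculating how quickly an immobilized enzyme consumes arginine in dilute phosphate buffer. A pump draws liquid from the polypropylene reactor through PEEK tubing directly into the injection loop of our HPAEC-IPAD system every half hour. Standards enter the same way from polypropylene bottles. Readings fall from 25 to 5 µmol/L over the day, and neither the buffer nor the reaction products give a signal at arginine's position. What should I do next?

You can calculate the rate directly. Dilute arginine reads high on this system when it sits in unwashed glass, because the container contributes an overlapping early peak that increases with holding time. Your liquid travels from polypropylene through PEEK into the loop, so it never meets that source.

Convert areas to concentrations using that day's standards, and plot them against time. Fit the initial linear portion and multiply the magnitude of its slope by the reactor's liquid volume to obtain the amount consumed per unit time. No container correction is required.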